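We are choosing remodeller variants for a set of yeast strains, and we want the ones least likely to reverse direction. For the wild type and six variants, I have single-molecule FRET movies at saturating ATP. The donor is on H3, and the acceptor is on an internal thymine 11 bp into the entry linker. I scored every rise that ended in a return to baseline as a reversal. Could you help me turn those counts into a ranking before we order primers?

A rise and reset can occur without the motor ever reversing. An entry-side dye can resist being pulled into the core, causing slippage, while binding without ATP can give around half the rise and reset equally often. Your ranking might thus reflect how each variant binds or tolerates the dye.

Hold the primer order and run native sliding gels for every protein. Use your FRET substrate, an unlabelled equivalent and an exit-labelled equivalent under identical conditions. Check where products migrate, and divide product intensity by the lane's total nucleosome intensity. Obstruction has limited support and does not appear in every lab, so this tells you whether it affects your proteins.

Add a nucleosome-only movie and, for each protein, movies with no nucleotide and with a non-hydrolysable analogue. Compare peak FRET and reset frequency with your ATP data, using one H3 labelling class and omitting blinks and bleaches. Only the increase over controls is attributable to hydrolysis.

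If sliding is normal and resets require ATP, reversal is a defensible reading. If your label reduces sliding, rebuild the ranking using exit-labelled nucleosomes with a long entry linker.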